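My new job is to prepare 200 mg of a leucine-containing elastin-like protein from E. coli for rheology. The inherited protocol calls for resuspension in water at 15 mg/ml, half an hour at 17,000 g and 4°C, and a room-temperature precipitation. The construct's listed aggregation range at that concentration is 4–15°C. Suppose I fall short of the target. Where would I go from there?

What strikes me is the lack of any margin between the working temperature and the onset of clumping. An onset isn't a cliff, though. Just at that point most of a material can still be in the liquid, with some in particles too small to cloud it. The centrifuge probably harvests more of those with each passing minute, perhaps helped by a little heating.

So my shortfall could be lying in the cold pellet. From 250 mg I might keep only about 160 after half an hour, against about 200 after a brief run. Those proportions belong to another construct, and I must measure mine.

I'd be tempted by urea, but 4 M can move the transition past 50°C, and then my room-temperature step would fail. Cutting the time comes first. I'll take aliquots through 2, 5, 15 and 30 minutes, note their temperatures, and compare pellet and supernatant bands after correcting for dilution and volume. If 2 minutes removes the host proteins well enough, that goes into the protocol.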